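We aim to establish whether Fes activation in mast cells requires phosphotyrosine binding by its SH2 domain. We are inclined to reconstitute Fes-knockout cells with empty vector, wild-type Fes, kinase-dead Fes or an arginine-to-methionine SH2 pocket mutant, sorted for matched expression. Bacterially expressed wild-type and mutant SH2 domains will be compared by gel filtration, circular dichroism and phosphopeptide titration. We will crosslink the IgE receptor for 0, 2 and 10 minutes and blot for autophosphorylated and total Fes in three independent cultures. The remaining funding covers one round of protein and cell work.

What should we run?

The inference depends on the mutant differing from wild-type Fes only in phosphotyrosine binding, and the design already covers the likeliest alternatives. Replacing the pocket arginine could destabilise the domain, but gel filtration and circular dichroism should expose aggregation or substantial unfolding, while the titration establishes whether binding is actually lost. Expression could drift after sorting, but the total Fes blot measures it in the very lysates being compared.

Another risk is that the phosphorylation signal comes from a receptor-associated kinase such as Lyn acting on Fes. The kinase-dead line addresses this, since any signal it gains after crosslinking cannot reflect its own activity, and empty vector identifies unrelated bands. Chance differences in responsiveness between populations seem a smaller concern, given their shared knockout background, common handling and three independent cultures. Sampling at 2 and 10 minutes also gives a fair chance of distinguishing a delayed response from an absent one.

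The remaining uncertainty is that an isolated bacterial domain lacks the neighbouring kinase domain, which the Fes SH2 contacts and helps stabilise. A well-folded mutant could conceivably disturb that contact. The arginine sits in the ligand pocket, but must the effects of replacing it stay there? In a small domain, losing a charge and its hydrogen bonds can rearrange neighbouring residues while leaving size and secondary structure intact. I cannot predict whether that reaches the kinase contact. If it did, every planned control could pass while Fes failed for a reason other than lost binding.

Keep the cell experiment, and spend part of the protein budget looking at that surface. The isolated domains will serve if you grow them with nitrogen-15 and overlay their peptide-free HSQC spectra under matched conditions, using backbone assignments to identify the residues that touch the active kinase.

Let that overlay decide how you read an inactive, nonbinding mutant. Differences confined to the pocket would support the claim that activation requires phosphotyrosine binding. Differences extending into the interface would leave both explanations open, so you would conclude that the pocket must be intact and appears coupled to the activating surface.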